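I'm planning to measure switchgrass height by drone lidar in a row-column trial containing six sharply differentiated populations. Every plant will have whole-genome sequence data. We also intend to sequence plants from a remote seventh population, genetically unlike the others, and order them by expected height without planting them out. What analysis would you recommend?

A quick random cross-validation would wrongly reassure you that fixed ancestry terms cost nothing. Within a new population, the prediction-height correlation typically falls about 0.05 with a population factor, and occasionally up to 0.4 with principal components.

Remove row and column effects, retaining population differences, then fit intercept-only genomic BLUP with relationships spanning all seven populations. Experience differs among labs, so compare the three models inside each trial population while excluding it from training. Rank with the intercept alone unless an alternative wins consistently.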